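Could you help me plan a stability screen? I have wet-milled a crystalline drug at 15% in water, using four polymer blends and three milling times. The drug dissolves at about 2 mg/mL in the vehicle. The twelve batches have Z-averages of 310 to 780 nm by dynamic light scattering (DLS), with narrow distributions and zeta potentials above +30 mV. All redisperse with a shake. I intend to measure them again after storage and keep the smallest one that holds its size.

Put microscopy ahead of that ranking. With a drug this soluble, fine particles can dissolve and feed needles several microns long. DLS describes the prevailing nanoparticles in a diluted aliquot, so sparse needles can settle or be missed while the reading stays steady. Zeta potential and redispersion address aggregation and caking. Your smallest batch may be the most vulnerable, because solubility rises as radius falls and warmth speeds the transfer.

1. Redisperse each fresh batch and examine it undiluted at 200× and 500×. Photograph a fixed number of fields, and keep the slide from drying, since drying can itself produce crystals. Score needles longer than 2 µm as present or absent.
2. Record batches with needles as initial failures and leave them out of the storage analysis.
3. Store the others sealed at room temperature and at 40 °C for ten days, then repeat the microscopy. Run DLS alongside, diluting with drug-saturated solution filtered at 0.1 µm.
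4. Reject every batch with needles, however good its DLS result.
5. Choose among the survivors, and confirm your choice on independent preparations and in the final vehicle.
6. If none survives, try gentler milling and more steric polymer, such as hypromellose near 3%. Do not use viscosity as a proxy for stability.

If you accumulate enough passes and failures, fit ln[p/(1−p)] = a + bd separately for each condition, where p is needle probability and d is initial diameter. The midpoint is −a/b, and a negative b means finer batches are riskier. Report the uncertainty, which will be wide with twelve batches.

Evidence for any particular safe size is thin, so judge each batch by its own slides. A ten-day pass does not establish shelf life. For any batch you cannot examine, report only how its mean size changed and that crystal growth was not assessed.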